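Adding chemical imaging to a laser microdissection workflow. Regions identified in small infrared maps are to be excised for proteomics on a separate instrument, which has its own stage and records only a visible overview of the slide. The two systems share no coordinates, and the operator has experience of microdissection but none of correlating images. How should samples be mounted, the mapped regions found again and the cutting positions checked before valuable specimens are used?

Map and cut the same section on a membrane slide, using reference marks visible in both instruments to link their coordinates.

1. Test blank slides first. Metal frame slides with PET or PEN membranes allow infrared transmission, though you must exclude strong polymer bands. Ordinary glass backing blocks most of the fingerprint region.
2. Mount sections of about 10 µm, dry, unstained and uncovered. Avoid OCT where possible, as it interferes with mass spectrometry.
3. Use the dissection laser to make at least four small, distinguishable marks asymmetrically around the tissue, plus two more for checking. Record the overview.
4. On the infrared instrument, record every mark's stage position and acquire the maps without unloading. Take backgrounds through bare membrane, and image one mark in infrared to measure any offset from the visible camera.
5. Fit an affine transform between the two sets of marks. Fiji's BigWarp lets the operator do this by clicking pairs, provided the maps are positioned on an overview from the infrared instrument. Check for mirroring, as frame slides are often cut face down.
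6. Import the transformed outlines, or trace them on the overview if importing is unsupported. Realign to the marks after every reload and measure the error at the two spare ones.
7. Rehearse on spare tissue by cutting ten or so shapes across the slide, then remapping to compare holes with targets. Shrink real outlines by the largest error plus half the cut width.

A constant miss suggests camera offset or laser calibration, while one that grows across the slide suggests scale or rotation. If the membrane spoils the spectra, map an adjacent section on calcium fluoride, though that only suits regions large enough to persist between sections.

Take the rehearsal through proteomics too, with a blank membrane control. Start by pooling about 0.1 to 1 mm² per tissue class, and inspect the caps to confirm the pieces arrived.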